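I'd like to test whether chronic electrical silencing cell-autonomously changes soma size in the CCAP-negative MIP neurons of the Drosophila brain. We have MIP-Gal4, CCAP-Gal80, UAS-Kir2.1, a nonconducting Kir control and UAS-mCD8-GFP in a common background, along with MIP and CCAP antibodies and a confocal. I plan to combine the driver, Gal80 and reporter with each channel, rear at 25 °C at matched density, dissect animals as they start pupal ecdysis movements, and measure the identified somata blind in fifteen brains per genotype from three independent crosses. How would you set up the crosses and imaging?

Your animals should reach the stage you want. The obvious danger is that Kir2.1 blocks ecdysis through neurons expressing both MIP and CCAP, but Gal80 should spare those, and your CCAP stain will show whether they remain GFP-negative. Pupal ecdysis comes about twelve hours after pupariation and lasts minutes, so staging is tight compared with what is probably days of silencing. The nonconducting channel reasonably covers the burden of extra membrane protein.

Resolution is also adequate. For a soma around 8 µm across, a 20% change in area shifts the diameter by about 0.8 µm, roughly three times your lateral resolution, whereas volume would suffer from axial blur. If brains vary by about 15%, which is my guess, fifteen per genotype will detect an area difference of around 15%.

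The larger risk lies in calling that difference cell-autonomous. You will silence the whole CCAP-negative MIP population, possibly along with gut endocrine cells, so feeding and network input could both change. A 10% shift in body mass would move area only about 7% under proportional scaling, and the brain tends to be spared, making general growth an unlikely source of a clear effect. Lost signalling among MIP neurons has no such ceiling, and your two genotypes cannot separate it from a cell's own silence.

Cross virgins carrying MIP-Gal4, CCAP-Gal80 and the reporter to males of each channel line, taking five brains of one sex from each of three crosses. Stain for MIP and CCAP, collect stacks with a 63× oil objective at about 0.1 µm pixels and 0.4 µm steps, and trace the largest GFP cross-section blind, averaging each cell type within each brain. If a difference appears, repeat with hs-FLP and an FRT-flanked tub-Gal80, using a brief early heat shock so that only one or two neurons express either channel. Reserve the claim of autonomy for an effect that persists in those isolated cells.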